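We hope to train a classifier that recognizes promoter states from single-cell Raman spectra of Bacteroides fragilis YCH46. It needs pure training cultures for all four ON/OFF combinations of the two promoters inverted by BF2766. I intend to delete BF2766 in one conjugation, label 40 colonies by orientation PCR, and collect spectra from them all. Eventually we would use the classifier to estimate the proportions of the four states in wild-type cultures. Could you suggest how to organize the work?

Secure all four classes before collecting spectra. In YCH46, removing BF2766 fixes both promoters and can leave you with one combination, and a classifier cannot learn classes it never sees.

Spread your PCRs over several independently constructed deletion lineages. To fill any gaps, give one confirmed mutant BF2766 on a replicating, nonintegrating plasmid, grow it under selection, and check that both promoters flip. Passage several cultures without antibiotic, then type about 30 sensitive clones. Restreak your choices and confirm that they lack plasmid and gene and stay fixed on passage.

You ask, "How much can we count on the plasmid step, and what if it lets us down?"

It yields all four combinations in your strain, though whether it beats other routes remains open. For a missing class, multiply its two orientation frequencies, measured by quantitative PCR in those cultures, to estimate p. Screen ln(0.05)/ln(1 − p) independent clones for roughly 95% odds. If it never appears, or the plasmid persists, try building it by allelic exchange. Start training once all four strains are verified.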